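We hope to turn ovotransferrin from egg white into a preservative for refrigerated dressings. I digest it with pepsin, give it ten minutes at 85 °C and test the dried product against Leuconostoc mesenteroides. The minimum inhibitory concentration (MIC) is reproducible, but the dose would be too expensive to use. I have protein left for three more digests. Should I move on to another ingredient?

Use those three digests to test an unheated version before moving on. Halve each, treating one portion as before and titrating the other to a stable pH 8.0 with 1 M NaOH to inactivate pepsin. Equalise pH and salt, then divide the heated portion's MIC by its partner's. Ratios repeatedly reaching four suggest that your processing hides activity. Lactoferrin digests can become roughly twenty times weaker on heating, despite lactoferricin's stability, possibly because other fragments matter. Whether ovotransferrin behaves similarly is uncertain, and repeating only heated preparations cannot tell you.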